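Dear student,

The solution in a recording pipette is meant to supply a cell's interior while preserving the current under study. Overexpressed TRPM6/TRPM7 channels reportedly tolerate magnesium-ATP, yet a generous helping suppresses much of the native current in placental stem cells. The discrepancy is unexplained, but it warns us that something can seem irrelevant at high expression and matter at natural levels. Your plan brought this to mind.

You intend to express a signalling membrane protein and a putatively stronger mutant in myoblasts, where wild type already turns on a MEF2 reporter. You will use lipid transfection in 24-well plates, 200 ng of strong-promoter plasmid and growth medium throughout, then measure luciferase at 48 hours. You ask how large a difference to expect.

Your protein will be oversupplied like those channels, and your mutation, like their inhibitor, could appear to do nothing. The mechanisms need not match. In pre-osteoblasts, variants about threefold apart can become indistinguishable within a day, probably because the response saturates. I suspect that myoblasts will also understate any difference, though that needs checking.

You needn't turn to native protein, as the electrophysiologist must. Compare the variants before the weaker catches up, starting at about 9 hours with 100 ng each of effector and reporter. Add a 24-hour series doubling from 6 ng, balanced with neutral plasmid. Trust the ratio where both exceed control, still respond to more plasmid, and blot equally.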